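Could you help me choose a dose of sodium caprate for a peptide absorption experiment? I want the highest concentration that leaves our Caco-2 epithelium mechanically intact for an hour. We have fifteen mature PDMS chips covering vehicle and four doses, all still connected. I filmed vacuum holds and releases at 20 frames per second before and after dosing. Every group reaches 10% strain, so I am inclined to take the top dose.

Base the choice on the release footage. Even a ruined epithelium could give 10% strain, because PDMS sets the extension. Healthy tissue can, however, add enough damping to make recoil take about half again as long.

First confirm that steady strain scales linearly with pressure. For each abrupt release, convert width to strain, skip any instant jump and fit ε(t) = ε_rest + A·exp(−t/τ_c), checking the residuals.

Reserve one chip per group for junction staining. Trypsinize the others for about an hour, confirm that they are bare and refilm without altering the pneumatics. Subtract each chip's bare τ_c from its values before and after dosing. Damage should shrink that excess.

Choose the highest dose whose excess holds up as well as the vehicle's, allowing for release and chip scatter, and whose junctions look intact. Confirm it on additional chips.

This readout has not worked equally well in every lab. Check that your vehicle chips remain stable and clearly above baseline. Otherwise, these videos cannot establish that any dose is harmless.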